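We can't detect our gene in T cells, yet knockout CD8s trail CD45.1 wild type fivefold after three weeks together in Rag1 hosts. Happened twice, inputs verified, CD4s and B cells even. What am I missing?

My best bet is the congenic pairing. In CD45.2 Rag hosts, CD45.1 CD8s can finish severalfold ahead of even wild-type CD45.2 CD8s while CD4s and B cells stay even, and the bias repeats. The cause is unsettled, possibly mild alloreactivity to the host or variants in the CD45.1 line. The decisive control is CD45.2 wild-type littermates against the same competitor, run alongside the knockouts. If they trail equally, there's no evidence against your gene. Only a deficit beyond that baseline needs another explanation.

If one remains, the gene may be expressed in a CD8 state you haven't sampled. Cells in Rag hosts proliferate and become memory-like, so resting T cells could mislead you. Sort wild-type CD8s at about days 4, 7 and 14 for RT-qPCR, with knockout cells and a positive tissue as controls. ImmGen's activated CD8 data are a quick first check.

Next is flanking 129 DNA or a cassette affecting a neighbouring gene. CRISPR in wild-type CD8s or re-expression will separate gene from neighbours.

Finally, the gene may act in another cell type in the donor, leaving the CD8s different before transfer. Fewer CD44-high CD122-high cells could mean slower expansion despite equal inputs. Phenotype the donors and transfer sorted naive CD8s. If the gap persists, use cells from mixed marrow chimeras, where both genotypes mature together.

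I'd repeat the same transfer with the littermate arm next. If the knockouts do worse than their littermates, run sorted naive cells, adding CellTrace Violet and a day 5 to 7 harvest to distinguish slow division from poor survival.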